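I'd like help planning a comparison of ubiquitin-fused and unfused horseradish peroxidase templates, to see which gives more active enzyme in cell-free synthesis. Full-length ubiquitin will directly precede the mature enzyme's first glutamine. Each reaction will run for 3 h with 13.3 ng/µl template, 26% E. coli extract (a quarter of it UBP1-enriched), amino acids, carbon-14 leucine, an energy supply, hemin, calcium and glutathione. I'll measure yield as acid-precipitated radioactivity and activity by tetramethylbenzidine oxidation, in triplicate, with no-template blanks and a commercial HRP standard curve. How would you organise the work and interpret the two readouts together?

Acid-precipitated radioactivity reports leucine in any precipitable chain, whether folded, aggregated or incomplete. Ubiquitin contributes even after cleavage, adding nine leucines to roughly 35 in HRP. Equal molar synthesis would thus give about a quarter more counts from the fusion. This matters for a modest difference, but is corrected by using each complete translation product's leucine count.

Tetramethylbenzidine colour reports net oxidation. With no active HRP at all, hemin and extract haem proteins would still give some colour, which the complete no-template blank measures. Glutathione can work the other way by reducing the coloured product, causing a lag or hiding weak activity. HRP is far more active than free hemin, so substantial dilution should make both effects small, and recovery of a commercial HRP spike will confirm this.

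Incomplete cleavage could leave fusion protein that gives counts but less activity. However, UBP1 readily cleaves after full-length ubiquitin, glutamine is an acceptable following residue, and the protease is present throughout the three hours. A large uncleaved fraction is unlikely, and even that would leave the measured activity a valid comparison of the templates. A gel autoradiograph can show HRP near 34 kDa and any fusion near 43 kDa.

The comparison can proceed as planned. Run both templates and blanks from one master mix, including the UBP1 extract, and note any difference in template molarity. At three hours, take aliquots for total and soluble counts, the gel and initial oxidation rates at several dilutions, with standards in equally diluted blank reaction. Use blank-corrected HRP-equivalent activity per microlitre to choose the template, and activity per mole synthesised to explain the result. If activity and molar yield rise together, the fusion improves production. If activity per mole rises, it improves folding or maturation. More counts without more activity mean additional inactive product, with no gain in usable enzyme.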